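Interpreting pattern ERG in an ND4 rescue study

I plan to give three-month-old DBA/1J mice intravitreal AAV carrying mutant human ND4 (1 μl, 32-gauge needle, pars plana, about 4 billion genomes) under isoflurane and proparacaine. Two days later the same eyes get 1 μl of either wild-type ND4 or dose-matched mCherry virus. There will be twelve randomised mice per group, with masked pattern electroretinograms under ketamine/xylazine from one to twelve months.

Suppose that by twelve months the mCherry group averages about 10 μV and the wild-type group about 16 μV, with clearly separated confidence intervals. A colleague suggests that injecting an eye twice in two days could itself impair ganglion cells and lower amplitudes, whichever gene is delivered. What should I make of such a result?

A mouse vitreous holds roughly 5 μl, so each 1 μl injection is substantial and could cause a pressure spike, reflux or inflammation. Pressure normally settles within minutes to hours, well before the second injection, although some lasting injury is possible. Both groups, however, receive the same two injections. Shared damage could lower both means, but explaining the gap would require about 6 μV more loss in controls, nearly 40% of the treated amplitude. Randomisation and matched procedures make that unlikely.

The first dose might also block the second. Neutralising antibodies take roughly a week or more to become substantial, so a two-day interval largely precedes them. Any competition for cell entry should affect both second vectors similarly and would tend to weaken rescue. Toxicity from mCherry could widen the gap, but it is generally well tolerated, and a loss this large is improbable at a few billion genomes.

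The result supports protection of ganglion cell function by wild-type ND4, with amplitudes about 6 μV, or 60%, above the matched control at twelve months. The colleague's concern bears on absolute amplitudes but does not explain this difference. Claiming restoration to normal would additionally require age-matched eyes that never received mutant ND4.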